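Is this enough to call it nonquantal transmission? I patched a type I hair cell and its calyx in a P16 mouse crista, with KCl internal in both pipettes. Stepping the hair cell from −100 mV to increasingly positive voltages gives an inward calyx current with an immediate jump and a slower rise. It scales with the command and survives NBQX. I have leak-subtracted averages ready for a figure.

Not yet. If the hair cell seal failed, depolarizing commands can eject pipette K+ onto the calyx and reproduce everything you describe, including NBQX resistance. Open the presynaptic traces from those same sweeps without leak subtraction. You need membrane capacity transients, voltage-dependent activation and tail currents. A large, linear current without them means the seal was lost, so exclude those sweeps. In the calyx, symmetric on/off jumps support the artifact, as does a slow time constant within about 10% of that from its own +10 mV step. Trust the presynaptic evidence most.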